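When some sequences survive a measuring process better than others, the final tally misrepresents the starting mixture, however large that tally is.

A plant, for instance, may transcribe a gene from two copies of its first exon. One transcript can amplify more readily, probably because of differences ahead of the coding region. Cloning then presents it as the main form even when the plant makes little of it.

Likewise, a duplicated stretch of human DNA may leave almost no trace in short sequencing reads. Its boundary is usually distinguishable, but accurate reads across it are scarce, probably because it is difficult to sequence. In each case, something real is underreported.

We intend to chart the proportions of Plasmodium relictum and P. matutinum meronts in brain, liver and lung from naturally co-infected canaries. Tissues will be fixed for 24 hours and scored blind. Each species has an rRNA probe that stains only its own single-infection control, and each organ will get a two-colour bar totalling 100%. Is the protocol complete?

Forcing separately detected targets to total 100% conceals whatever escaped detection and rewards the easier target.

- **The mixture:** transcripts and genomic fragments correspond to the two species' meronts.
- **The filter:** amplification and sequencing correspond to probe labelling, though no common mechanism is implied.
- **The false conclusion:** a wrong main transcript or a doubted duplication corresponds to a parasite apparently avoiding an organ.

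The protocol needs an addition, because specific probes that work on single infections can still overlook meronts in mixed ones. For every organ of every bird, stain the section between the species sections with a genus-wide probe. Measure meront densities in matching regions, leaving out blood stages, and let the genus density define 100%. This assumes that the genus probe detects both species equally. Draw each species as its fraction of that total, and show any shortfall in a third colour marked "unassigned".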